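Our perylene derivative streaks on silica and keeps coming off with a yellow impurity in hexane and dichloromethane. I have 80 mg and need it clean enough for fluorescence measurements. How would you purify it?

I would try a short column in toluene, followed by recrystallization. Perylenes often streak in hexane and dichloromethane because they aggregate or precipitate, and toluene both dissolves them better and changes the selectivity.

1. Run dilute TLC in toluene, adding hexane or 1–5% ethyl acetate to reach an Rf near 0.25. If it still streaks, try 0.5% triethylamine for a basic compound or acetic acid for an acidic one.
2. Run a two-dimensional TLC. Spots off the diagonal suggest the impurity forms on silica, in which case use neutral alumina.
3. Dry load on Celite and use 8–10 g of silica, wrapping the column in foil. Check small fractions under 365 nm light.
4. Dissolve the best fractions in minimal dichloromethane, layer with three to five volumes of methanol, and leave overnight in the dark. Wash the crystals with cold methanol and dry under vacuum.

If your compound is poorly soluble, try trituration with hot methanol first. If the impurity persists, use preparative TLC in 10–20 mg portions, or Bio-Beads S-X3 when the molecular sizes differ appreciably.

NMR can miss a bright trace contaminant, so check that the excitation spectrum matches the absorption and that the emission shape is independent of excitation wavelength. Keep absorbance below 0.1 and run a solvent blank.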